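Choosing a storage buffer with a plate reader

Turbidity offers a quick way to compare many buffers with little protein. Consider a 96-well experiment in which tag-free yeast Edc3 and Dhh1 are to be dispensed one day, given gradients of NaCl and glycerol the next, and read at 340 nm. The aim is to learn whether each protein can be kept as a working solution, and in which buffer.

A hasty reading of this plate could write off Edc3 as irreversibly aggregated when the useful additive was simply missing. Dhh1 condensates give way to NaCl or glycerol, whereas Edc3 condensates resist both, a screening result that may have exceptions at other doses. Arginine disrupts both proteins' condensates. The overnight delay also matters, since arginine is more potent at one hour than at 24 hours.

Add an arginine gradient for each protein, because their requirements need not match, and retain the salt, glycerol and buffer-only wells. Keep pH and protein concentration uniform. Dose one plate about an hour after condensation and a duplicate the next day. The first time is a practical target, and no sharp cutoff is known.

Falling turbidity does not establish recovery, since droplets can also settle or stick to the plastic. Image promising wells, centrifuge their contents, and examine the supernatants by gel and activity assay. Include never-condensed protein in each additive to distinguish assay inhibition from failed recovery.

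Adopt salt or glycerol wherever it returns active protein. Where only arginine does, select the lowest effective concentration and apply it the day the condensates form.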